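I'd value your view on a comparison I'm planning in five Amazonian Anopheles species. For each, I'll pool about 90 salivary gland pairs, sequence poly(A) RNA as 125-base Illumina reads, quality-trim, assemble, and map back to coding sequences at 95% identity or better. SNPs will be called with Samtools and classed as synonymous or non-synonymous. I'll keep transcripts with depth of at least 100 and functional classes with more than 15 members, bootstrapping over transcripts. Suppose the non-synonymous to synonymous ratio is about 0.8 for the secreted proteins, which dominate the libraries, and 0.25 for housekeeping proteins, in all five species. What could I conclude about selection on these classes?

I'll trace a variant from mosquito to ratio. It starts on one of roughly 180 chromosome copies, enters the RNA pool in proportion to its expression, and must survive sequencing, mapping and calling. Rare alleles mostly get left behind, so I am measuring fairly common, expressed polymorphism.

My first worry is that secreted transcripts get far more reads, which might yield extra errors or rare harmful alleles, both enriched for amino acid changes. Random errors are roughly three-quarters non-synonymous. Starting from 20 non-synonymous and 80 synonymous calls, I would need about 80 false calls to reach 0.8, making nearly half the total spurious. That is implausible with quality trimming and ordinary Samtools calling, which needs a substantial alternative allele fraction. Extra depth does not raise the error fraction, and at 100 reads common alleles are already well detected in both classes. Downsampling to equal depth would confirm this, and I expect the gap to remain.

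Reads can also go to the wrong place. Recent salivary paralogs could collapse together and masquerade as alleles, while the 95% cutoff, allowing about six mismatches per read, discards very divergent alleles. The latter would tend to understate variation in the most variable genes. Collapse could inflate particular families, but would have to be widespread to produce a threefold class difference in all five species. I would check that the result survives dropping multigene families.

I would conclude that secreted salivary proteins carry proportionally about three times as much amino acid polymorphism, consistent with weaker purifying selection than on housekeeping proteins, possibly with diversifying selection at some sites. The ratio does not establish positive selection. If these are raw counts, neutrality is roughly 3, so both classes are constrained; if normalized per site, 0.8 is still below 1. Separating adaptation from relaxed constraint would take divergence data, for example McDonald–Kreitman tests between suitably close species.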